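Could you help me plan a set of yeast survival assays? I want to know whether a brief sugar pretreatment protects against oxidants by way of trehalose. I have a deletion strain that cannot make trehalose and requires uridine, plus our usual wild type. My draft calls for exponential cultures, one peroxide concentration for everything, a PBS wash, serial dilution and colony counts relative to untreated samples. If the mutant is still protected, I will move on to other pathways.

Your first priority is to show that the mutant survives the trip from flask to plate. PBS alone can kill Candida albicans tps1Δ cells, probably by hypoosmotic shock. Untreated controls are no guarantee against this, because the survival you observe is the real value multiplied by the ratio of dilution survival in stressed cells to that in unstressed cells. Sugar or oxidant could change that ratio, so an unprotected mutant could look protected and send you away from the right pathway.

Work in this order.

1. Replace the auxotroph with a prototrophic mutant and a control carrying the same markers. Uridine supply matters because UDP-glucose is a trehalose precursor.
2. Compare diluents before collecting survival data. For each strain, prepare untreated, sugar-only, peroxide-only and sugar-plus-peroxide samples. Dilute each in fresh medium, PBS and 1 M sorbitol, and plate after 20 minutes or your longest expected delay. Express counts as fractions of the medium count, watching for losses that vary with strain or treatment.
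3. Adopt sterile 1 M sorbitol unless that comparison shows poor recovery. Use it for the wash and any quench as well as the dilutions, and treat the control identically. At 10⁷ cells/ml, four serial steps of 100 µl into 900 µl yield roughly 100 colonies from 100 µl. Spread without delay, and include less diluted tubes after stress.
4. Drop the shared peroxide concentration. Find a lower dose for the mutant at which both benefit and harm would show, then keep it fixed with and without sugar. Titrate the control separately.
5. Measure trehalose on both sides of the challenge, as the extra accumulation may emerge only under stress.

Support for the osmotic explanation is thin, and the diluent's contribution has not been separated from those of markers and dose. Let your own recovery figures decide. PBS is acceptable if it leaves every group unaffected.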